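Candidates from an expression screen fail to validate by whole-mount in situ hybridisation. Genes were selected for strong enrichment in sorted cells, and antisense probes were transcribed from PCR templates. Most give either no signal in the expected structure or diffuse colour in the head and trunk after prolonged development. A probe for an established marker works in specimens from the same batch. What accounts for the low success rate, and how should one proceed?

Most likely, your candidates are enriched but too scarce to detect, and prolonged development just brings up background. Compare their absolute abundance with your working marker, then rerank by both abundance and enrichment, checking each gene's tissue of origin.

If abundant candidates also fail, suspect the probes. Sequence the templates, confirm that the promoter is on the reverse primer and check the RNA on a gel. Aim for 600 to 1,000 bases, and remake the marker probe by the same route, including a sense control to judge background.

Otherwise, the screen may reflect contaminating cells or dissociation stress, so look for other tissues' markers and immediate early genes. In whole-animal sorts, abundant transcripts from a few co-sorted cells, such as pancreatic enzymes in zebrafish larvae, can outrank real markers. If one organ's products lead your list, set them aside and pick candidates nearer your known markers, even well down the ranking.

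I would test five to ten candidates by qPCR on a fresh sort, then use HCR or RNAscope for those enriched but scarce. Sorting again can repeat the contamination, so only staining confirms location.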